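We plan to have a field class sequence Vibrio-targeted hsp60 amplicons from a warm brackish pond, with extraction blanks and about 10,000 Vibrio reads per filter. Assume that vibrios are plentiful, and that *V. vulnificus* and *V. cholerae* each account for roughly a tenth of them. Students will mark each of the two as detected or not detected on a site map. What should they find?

Amplifying a community generally changes its proportions, because some sequences are recovered more readily, and a badly recovered member can seem to be missing. Your proportions may well change. These two species tend to be favoured in hsp60 sequencing and could each take over a fifth of the reads, possibly because of primer affinity and their having the gene on both chromosomes.

That would matter if the map showed abundance, but it records only detection. A tenth of your reads would be a thousand, and doubling that puts the same mark on the map. Run the usual protocol, classify the reads against a genome-derived reference, and score the samples against your blanks as planned. Expect the students to record both species as detected.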